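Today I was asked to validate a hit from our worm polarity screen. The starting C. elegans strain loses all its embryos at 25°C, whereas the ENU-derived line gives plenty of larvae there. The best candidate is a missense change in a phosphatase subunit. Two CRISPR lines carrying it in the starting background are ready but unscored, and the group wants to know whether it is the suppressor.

Dead eggs at 25°C would not settle this. Other ENU variants may have helped the original line survive, so a real suppressor could look inert alone. Even half a degree cooler might reveal it.

I will step the starting strain down by 0.5°C until a few embryos hatch. Then I will compare hatch fractions for both edits, that strain and the ENU line at every step up to 25°C. Rescue only on cooler plates means partial suppression. I will give up only if those fail too and reverting the candidate changes nothing.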